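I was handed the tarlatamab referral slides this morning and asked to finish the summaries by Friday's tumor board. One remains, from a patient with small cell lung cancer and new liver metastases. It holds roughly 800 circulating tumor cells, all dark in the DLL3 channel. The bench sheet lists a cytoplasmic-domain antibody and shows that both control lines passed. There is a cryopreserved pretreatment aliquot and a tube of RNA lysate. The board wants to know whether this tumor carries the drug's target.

I first need to compare where the two reagents bind. Our antibody sits on the tail, and tarlatamab attaches to the extracellular domain. If this tumor splices the tail differently, all 800 cells could be dark and still bind the drug. The control lines would pass regardless, since they make their own transcripts.

So I will thaw the aliquot and use a validated extracellular antibody, leaving out permeabilization. From the lysate, I will amplify and sequence the tail-encoding region, with a positively staining line in parallel. Measuring total DLL3 RNA would not tell me which isoform is present.

If the surface stains and the tail is spliced differently, I will favor a false negative. If both stains fail and transcript is scarce, I will favor low expression in the sampled cells. I should tell the board that this explanation has little clinical evidence behind it and that the checks are unvalidated.

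Unless they finish by Friday, my summary will read: "DLL3 cytoplasmic epitope not detected. Tarlatamab binding is undetermined. This stain alone should not exclude treatment."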